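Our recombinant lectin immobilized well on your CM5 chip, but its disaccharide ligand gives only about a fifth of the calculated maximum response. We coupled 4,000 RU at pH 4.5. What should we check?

First check whether you are reaching saturation. Lectins often bind disaccharides with a KD of 0.1 to 1 mM, and a concentration of a quarter of the KD gives exactly a fifth of the maximum. Run a twofold series from about 10 µM to 10 mM and fit the steady-state responses. Dissolve the sugar in running buffer and subtract both a reference channel and blank injections, because bulk shifts will be large.

Check the calculation too, using the mass per binding site. With 4,000 RU of a lectin having one site per 30 kDa, a 342 Da sugar gives only about 46 RU.

If the curve plateaus at a fifth, much of the lectin is probably inactive. Coupling at pH 4.5 can strip metals or separate subunits, and can modify lysines near the site. For a metal-dependent lectin, try 1 mM calcium in HEPES-buffered saline without EDTA, adding manganese for a legume lectin. Otherwise, couple a fresh surface at pH 5 to 5.5, if it still preconcentrates, with 10 mM sugar protecting the site. Skip regeneration, since disaccharides usually wash off in buffer.

If activity stays low, capture lightly biotinylated lectin on streptavidin at neutral pH, and test the stock by ITC. A stable, partly active surface can still give a valid KD, so you may not need to replace this one.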